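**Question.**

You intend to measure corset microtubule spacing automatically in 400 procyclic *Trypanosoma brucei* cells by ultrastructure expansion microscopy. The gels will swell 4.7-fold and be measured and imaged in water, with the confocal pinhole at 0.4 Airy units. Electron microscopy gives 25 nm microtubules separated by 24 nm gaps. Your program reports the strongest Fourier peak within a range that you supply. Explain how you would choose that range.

**Model answer.** Shrinkage in sucrose mounting medium is the obvious worry, but these gels stay in water.

More important is that the only available scale factor describes a different material from the one being measured. A conversion silently assumes the properties of whatever it was calibrated on. CT software, for example, adjusts for patient size as though the target were iodine, and so overcorrects calcium, whose X-ray signature varies less with size.

Here the conversion would assume that the corset swells like gel, giving about 50 × 4.7 = 235 nm between centres. As a matter of observation, this is too low. A tight range around it would exclude the real peak, and the program would return 400 misleading values.

The corset's period is about 300 nm, implying sixfold expansion, even though cell length and round axonemes support the gel's figure. Differences in composition are the probable reason. As the evidence comes from one protocol, I would begin with about ten patches lying flat near the coverslip, project the corset layer alone, and search 0.8–2 times the prediction. Inverse-transforming the dominant band should restore the stripes, and removing it should largely erase them. I would then centre the range on the measured mean, expecting to use about 240–380 nm.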